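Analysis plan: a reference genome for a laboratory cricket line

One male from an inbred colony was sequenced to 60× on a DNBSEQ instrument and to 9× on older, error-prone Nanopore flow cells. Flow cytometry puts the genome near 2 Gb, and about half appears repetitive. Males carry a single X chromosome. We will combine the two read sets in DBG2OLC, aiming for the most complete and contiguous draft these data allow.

Only contigs that exceed 300 bp and lie within the single-copy depth band will be supplied to DBG2OLC. We will build unscaffolded contigs, graph depth against length, and call the depth where long contigs gather D. The initial window will be 0.5D to 1.5D. A second window will extend lower to retain the X, expected near 0.5D.

Whatever the instrument, contigs serve as landmarks for overlapping long reads. Including them all lets collapsed repeats and erroneous fragments confuse those overlaps, which can cost both length and contiguity. We therefore accept losing most contigs, whose sequence remains available in the Nanopore reads.

Each run will use reads of 1 kb or more and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. Because the benefit is not established across species, an unfiltered run will be the control. Consensus will use each run's own contig set, followed by short-read polishing. We will judge N50 and total length together, checking BUSCO recovery, proper pairing and mapped depth for signs of misjoins or duplication.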